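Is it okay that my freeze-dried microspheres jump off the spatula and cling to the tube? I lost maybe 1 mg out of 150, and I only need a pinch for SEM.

Yes, that's fine. It's just static, which is normal for a very dry, light polymer powder in a plastic tube. It doesn't mean anything is wrong with the beads, and losing 1 mg out of 150 leaves you far more than SEM needs.

To get your pinch onto the stub with less chasing:

1. Let the closed tube reach room temperature if it has been stored cold, so moisture doesn't condense on the powder.
2. Tap it on the bench or spin it briefly to bring the beads down. Wiping the outside with a slightly damp tissue helps drain the charge, as does an antistatic gun if there's one by the balance.
3. Put carbon tape on the stub, pick up a barely visible amount on a metal spatula or fine brush, and touch it lightly to the tape. Avoid pressing, which can flatten the beads.
4. Tap off the excess and give it a gentle puff of air, so you have a sparse layer with nothing loose to come off in the chamber.
5. Sputter coat as usual, with about 5 to 10 nm of gold, and start at 2 to 5 kV to limit charging and beam damage.

If the clinging gets annoying when you weigh out larger amounts, a glass vial usually behaves better than plastic.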